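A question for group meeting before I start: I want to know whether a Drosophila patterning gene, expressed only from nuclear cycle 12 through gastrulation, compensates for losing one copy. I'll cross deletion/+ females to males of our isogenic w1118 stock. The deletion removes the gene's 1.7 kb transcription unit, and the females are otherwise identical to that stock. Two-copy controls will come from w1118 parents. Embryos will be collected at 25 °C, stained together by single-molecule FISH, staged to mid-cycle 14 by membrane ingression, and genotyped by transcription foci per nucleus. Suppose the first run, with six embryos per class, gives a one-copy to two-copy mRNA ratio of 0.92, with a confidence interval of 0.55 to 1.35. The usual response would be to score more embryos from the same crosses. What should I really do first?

Without compensation the ratio should be 0.5, and with full compensation 1.0. The interval only narrowly excludes the former, so more embryos will help provided that no bias has lifted the estimate.

The classes have different mothers, but those mothers differ only by a small deletion in a gene that is not expressed maternally. There is no evident route to a nearly twofold effect, so changing the crosses would gain little.

Genotyping could mislead if bursting or homolog pairing made two copies look like one. However, raising a true 0.5 to 0.92 would require 84% of the supposed one-copy embryos to carry two copies. Even picking blindly from the cross would give only 50%, and each embryo offers hundreds of nuclei in which to see a second focus.

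Merging of crowded FISH spots could also compress the ratio. For randomly placed molecules, though, reaching 0.92 would take about five transcripts per resolvable volume in controls, a continuous haze that could hardly be scored as single molecules. Local clustering would lower that requirement, but erasing most of a twofold difference should still be conspicuous. Shared staining removes batch differences, and membrane ingression provides a clock independent of the transcript, so residual staging error should mainly add scatter.

What remains is sample size. The interval implies variation of roughly 35% among embryos. If that holds, 24 per class would narrow it to about 0.75 to 1.13 around the same estimate, clearly separating substantial compensation from none, although not nearly complete from complete. The estimate itself may well move.

The usual response is the right one, with high confidence, while compensation itself remains provisional. Score more embryos from the same crosses, fixing the total in advance at about 24 per class.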